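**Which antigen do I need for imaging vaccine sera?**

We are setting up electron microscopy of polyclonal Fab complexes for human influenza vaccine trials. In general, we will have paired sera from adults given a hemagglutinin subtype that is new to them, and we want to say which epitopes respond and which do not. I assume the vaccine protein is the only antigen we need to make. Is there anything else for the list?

**Accepted answer**

Also make a hemagglutinin representing your donors' earlier exposure. In adults vaccinated with H2, a new Fab site can be visible on H1 yet undetected on H2 itself. Only one epitope in one donor backs this, so with other vaccine subtypes, assume a miss is possible rather than certain.

Run each serum against each protein in its own tube. Reasonable starting conditions are 500 μg of papain-digested IgG, 10 μg of antigen and 16–20 hours at room temperature. Follow with size exclusion, grids at about 20 μg/mL and 2% uranyl formate, then classify 100,000–400,000 particles in 2D and 3D. Judge changes over time within one antigen.

A site that surfaces only on the older protein is a candidate for boosting, which you confirm by finding a rise in quantitative competition on that protein with the paired sera. If it adds nothing initially, try a few more donors before dropping it.

Produce both proteins, plan for twice as many complexes, and replace your "does not respond" category with "undetected."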